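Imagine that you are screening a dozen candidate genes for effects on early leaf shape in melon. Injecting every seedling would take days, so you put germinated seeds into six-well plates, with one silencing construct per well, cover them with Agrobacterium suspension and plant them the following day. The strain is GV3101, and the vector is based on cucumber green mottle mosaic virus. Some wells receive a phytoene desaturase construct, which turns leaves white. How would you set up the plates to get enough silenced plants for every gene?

Most of you would fill the wells at an OD600 of 1.0, because that is what you learned for leaves. If few plants turned white, you would fetch the vacuum pump. But a seed in a well is bathed in bacteria all day, and under those conditions silencing often peaks at less than half that density. Overshooting can shrink your yield severalfold. Stress or plant defences may be responsible, though nobody has established the cause.

So your first plates should be a dilution series. Grow the strains under antibiotic selection at 28 degrees Celsius for roughly 24 hours. Transfer the cells into 10 millimolar MES, 10 millimolar magnesium chloride and 100 micromolar acetosyringone. Then prepare the bleaching construct at 0.2, 0.4, 0.6, 0.8 and 1.0, with replicate wells for each.

How much stock do you take? Multiply the volume you want by the density you want, and divide by the stock reading. For 30 millilitres at 0.4 from a stock at 1.5, that is 8 millilitres, topped up with buffer. I would bet on 0.4, but its support is slim and comes mainly from bottle gourd, so let your melon cultivar decide.

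Give every density its own empty-vector wells, since a long, heavy dose can make leaves look bleached without any silencing. Leave all the seeds in for the same single day, and then sow. Don't nick them, pull a vacuum or add surfactant or antioxidant. You may well need none of those.

About two weeks later, count the survivors and the plants with white true leaves. Divide the usable silenced plants by the seeds that went into the well, and run your screen at the winning density. Finally, remember that those counts tell you how many plants responded. To learn how strongly each candidate is knocked down, do RT-qPCR on the leaves you will be measuring.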